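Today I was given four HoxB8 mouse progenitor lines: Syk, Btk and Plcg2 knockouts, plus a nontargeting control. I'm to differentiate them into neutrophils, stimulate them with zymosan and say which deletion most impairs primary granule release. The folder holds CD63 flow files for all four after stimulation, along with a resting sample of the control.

First, I'll save supernatants and measure myeloperoxidase by ELISA, because that must decide the ranking. Other vesicles carry CD63, so a deletion could eliminate secretion yet merely halve staining, and the discrepancy differs between pathways. It's thinly documented, so I'll keep both readouts.

Next, every genotype needs zymosan-free wells. These deletions can reduce resting CD63, which the existing layout would mistake for inhibition.

I'll score 100 × [1 − (knockout stimulated − knockout resting) / (control stimulated − control resting)], averaging at least three differentiations, after checking viability and particle uptake.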